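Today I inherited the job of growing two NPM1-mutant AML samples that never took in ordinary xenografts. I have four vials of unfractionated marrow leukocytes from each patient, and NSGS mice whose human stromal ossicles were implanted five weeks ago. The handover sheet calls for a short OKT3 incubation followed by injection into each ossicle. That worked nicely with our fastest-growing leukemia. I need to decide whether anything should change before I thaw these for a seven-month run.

Our fast leukemia is poor reassurance, because vigorous AML seems to suppress or outgrow leftover T cells. These slow samples may not. With only OKT3 for protection, injecting the ossicles could give me graft-versus-host disease before I have a graft.

I will therefore inject intravenously, where the pretreatment works more reliably. I give up little, since circulating AML settles in established ossicles about as well without any irradiation.

I'll add 1 µg OKT3 per million cells, wait 15–30 minutes, and inject 0.4–1.0 million per mouse unwashed, including some mice without ossicles. Besides regular weights and clinical checks, I need monthly blood for human CD45, CD3, CD33, CD34 and CD14. Human CD3-positive cells reaching 1% mean closer welfare checks, while 1% bearing CD33, CD34 or CD14 means engraftment. Around week 30, or at humane endpoints, I'll analyze individual ossicles and marrow separately and confirm the NPM1 mutation in sorted blasts.

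This rests on few samples, and other groups have mixed results, so my CD3 readings must show whether it holds here.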